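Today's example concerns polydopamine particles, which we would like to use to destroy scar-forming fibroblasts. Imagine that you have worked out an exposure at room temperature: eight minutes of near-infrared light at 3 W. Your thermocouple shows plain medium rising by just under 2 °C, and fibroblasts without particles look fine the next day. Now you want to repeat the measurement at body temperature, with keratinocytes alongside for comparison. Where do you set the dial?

Most people add two to thirty-seven, calculate a negligible thermal dose, and leave the dial alone. The flaw is that the thermocouple reports on the liquid around its tip, while the cells in the beam may be hotter. Damage begins around 41–45 °C, and you have just given up about fifteen degrees of headroom. Your cells may now tolerate only a third to a fifth of the power. Walk in expecting 3 W to hurt them.

So you find the limit again, starting from a tenth of the old setting. Give particle-free cells 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W at 37 °C. Why so low? If you begin at 1 W, every irradiated well might be damaged. Use the plate, volume, heater and eight-minute exposure that you will use later, and test both cell types.

After 24 hours, run a metabolic assay. Subtract the blank from all readings, then divide each by the value for unirradiated wells that spent just as long on the heater. Count the cells and add a death stain too, since a well can lose cells without showing you any dead ones.

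Now pick a power below the first drop in whichever cell type is more sensitive. A nonsignificant difference is not enough. Ask for something like 90% viability across three experiments.

Next, find a harmless particle concentration in the dark. Load the cells, wash off unbound particles, and compare no treatment, light alone, particles alone and both together. Only the last should lose viability. You may well still get good killing, because the warm start helps the particles too.

I should add that the size of this shift comes from very little evidence, and its cause is unsettled. Your own series gives the limit for your apparatus, though never for living skin. Report it with the starting temperature and the power per beam area.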